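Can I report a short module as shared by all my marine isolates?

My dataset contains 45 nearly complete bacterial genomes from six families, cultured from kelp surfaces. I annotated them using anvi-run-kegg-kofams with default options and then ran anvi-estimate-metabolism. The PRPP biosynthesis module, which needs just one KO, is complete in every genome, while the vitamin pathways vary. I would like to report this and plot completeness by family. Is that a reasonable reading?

Yes, it is. A one-KO module appearing across unrelated families can be an artifact when software accepts arbitrary hits to KOfam profiles that have no bit score cutoff. That happens in MicrobeAnnotator v2.05, whose lists need those KOs deleted or rescored first. You used anvi'o with its default options, which leave those profiles out, so that source of false calls is absent.

The result also makes biological sense. PRPP is a precursor for nucleotides, histidine and tryptophan, and almost all free-living bacteria make it.

You can continue in the normal way.

1. Keep your current annotations. By default, anvi'o also recovers hits that fall somewhat below a threshold when a gene's qualifying matches all agree on one KO, so you do not need a separate recovery pass.

2. Note your anvi'o version, its default annotation settings and the KEGG snapshot for your methods section.

3. List the contigs databases in an external genomes file, and run anvi-estimate-metabolism on that file with the --matrix-format option.

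4. Choose either pathwise or stepwise completeness and use it throughout. If you convert the values to presence and absence, state the completeness cutoff.

5. Draw the heatmap with genomes grouped by family, and show estimated genome completeness alongside it so that readers can judge isolated gaps.

6. For any vitamin pathway that you discuss in detail, look at which steps were found and whether their genes sit together. This is routine care for a central claim.

In the text, say that all 45 genomes encode PRPP biosynthesis and that predicted vitamin synthesis varies among them. Module scores describe genetic potential, so a claim that an isolate actually requires a vitamin would need a growth test.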